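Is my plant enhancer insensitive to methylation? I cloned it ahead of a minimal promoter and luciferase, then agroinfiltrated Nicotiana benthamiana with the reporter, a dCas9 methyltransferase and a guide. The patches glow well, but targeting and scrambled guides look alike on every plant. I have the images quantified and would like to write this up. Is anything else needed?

Best answer: Try removing methylation before you conclude anything. The leaf may methylate incoming T-DNA itself, leaving your enzyme little to add, so even a dependent enhancer could look unresponsive.

Repeat the infiltration with dCas9 fused to the human TET1 catalytic domain. Use central and terminal guides one at a time, since editing appears to be local. Run each, plus a scrambled guide, with active TET1, dead TET1 and dCas9 alone. Include minimal-promoter-only and known methylation-independent reporters, which should stay flat.

Within leaves, calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), then test log R against zero across plants. Below one, R means methylation supports activity, and above one, it means repression. A similar shift with dead TET1 or plain dCas9 points to binding.

Host methylation is an inference from thin evidence, and a weak methyltransferase could also explain your images. Bisulfite sequence the reporter with scrambled and targeting guides, because a null counts only if methylation changed. If the leaf looks saturated, test added methylation in budding yeast, which has none.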